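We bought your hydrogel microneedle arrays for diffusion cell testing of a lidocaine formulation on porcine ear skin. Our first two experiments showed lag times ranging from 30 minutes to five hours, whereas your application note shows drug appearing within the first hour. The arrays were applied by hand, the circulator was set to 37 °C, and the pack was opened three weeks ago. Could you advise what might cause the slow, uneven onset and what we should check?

The likeliest cause is uneven insertion by hand, made worse by needles softening in the opened pack.

Compare old and freshly opened arrays on blotted, clipped skin over a firm support, applying about 30 N for 30 seconds with an applicator or force gauge. Remove them and stain with methylene blue, aiming for over 90% of the punctures. If only the old arrays fail, replace them and store opened packs sealed with desiccant. If both fail, hold the skin tauter and increase the force.

If both insert well, check for bubbles under the skin, keep arrays seated with a 5 to 10 g weight, and use a uniform skin thickness matching the application note. If your formulation is liquid, a loose weight can let the needles lift out, so instead clamp a rigid open grid over a thin spacer that allows swelling. Formulations containing little water also delay swelling.

Your circulator setting is fine if the skin surface reads about 32 °C.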